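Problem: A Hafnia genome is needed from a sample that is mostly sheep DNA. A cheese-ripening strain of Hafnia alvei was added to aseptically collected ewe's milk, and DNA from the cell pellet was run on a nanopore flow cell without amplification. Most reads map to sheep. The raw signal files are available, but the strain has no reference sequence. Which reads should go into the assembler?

Remedy: Use unmapped reads that also carry Dam methylation. Sheep repeats escape mapping and can assemble into false plasmids or tangle real contigs. Hafnia, an E. coli relative, should have Dam, whereas sheep do not.

Basecall again for 6-methyladenine, keeping the MM and ML tags. Find Dam sites within each read, which needs no reference. Treat probabilities above 0.8 as methylated and below 0.2 as unmethylated. Assemble reads with at least three such calls, half or more methylated. These cutoffs are provisional, so confirm that almost no sheep-mapped reads pass.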